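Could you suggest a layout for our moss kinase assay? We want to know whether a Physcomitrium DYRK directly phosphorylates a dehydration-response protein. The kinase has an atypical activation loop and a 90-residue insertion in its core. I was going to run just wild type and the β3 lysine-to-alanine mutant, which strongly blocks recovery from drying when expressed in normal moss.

Add more mutants before settling on a control. In a divergent DYRK, the lysine mutant can block a cellular response yet remain about half active, though nobody knows how commonly. Also make catalytic-aspartate, activation-loop tyrosine-to-phenylalanine and atypical-loop-residue mutants. Assay them all beside wild type and a mock purification, with matched enzyme amounts, linear conditions and replicates. Score each as 100 × (mutant − mock) / (wild type − mock). Use a well-behaved one scoring near zero, even if it has no effect in moss.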